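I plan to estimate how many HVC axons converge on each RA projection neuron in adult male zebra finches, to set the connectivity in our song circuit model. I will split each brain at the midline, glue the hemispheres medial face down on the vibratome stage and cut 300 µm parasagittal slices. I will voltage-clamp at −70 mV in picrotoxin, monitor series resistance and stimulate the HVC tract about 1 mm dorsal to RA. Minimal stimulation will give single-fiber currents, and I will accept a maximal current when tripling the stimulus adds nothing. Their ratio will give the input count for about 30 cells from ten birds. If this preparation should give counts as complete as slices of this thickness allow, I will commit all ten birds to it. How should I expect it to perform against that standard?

An axon only enters my count if it stays intact from the electrode to the recorded cell. Over 1 mm, a path tilted just 10 degrees from the slice plane moves about 175 µm sideways, enough to leave a 300 µm slice from its centre. So the cutting angle could matter as much as the thickness.

Gluing the medial face down lets the midline choose that angle. This is fine for ordinary synaptic recordings, where a few surviving fibers give a usable response, but I am trying to count them all. HVC and RA lie at broadly similar distances from the midline, which is encouraging, yet it does not tell me that the bundles stay parallel to it as they curve through the caudal forebrain. If they approach obliquely, I could lose a similar fraction in every bird and get a tight, convincing underestimate.

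My plateau criterion cannot reveal that loss. Tripling the stimulus makes incomplete recruitment unlikely, but a severed axon contributes nothing at any strength. The surviving single-fiber currents would look normal too, and thirty cells would only make the biased mean more precise.

The other worries bear less on this choice. Picrotoxin removes fast inhibition, and holding at −70 mV suppresses much of the largely NMDA-mediated current from any stray LMAN fibers. Series resistance could compress the maximal response, but I will have the measurements to judge that. Some dendrites will be cut at any angle, which is a cost of the thickness I have already accepted.

I therefore expect good responses, with a real risk of counts below what 300 µm allows. I am sure about the sensitivity to angle, but unsure how large my misalignment is, so I will not commit all ten birds yet. I will fix the first brain and section it coronally to measure the sideways tilt of the myelinated bundles over the last millimetre above RA. Then I will cut the other nine parallel to that path, on an agar wedge if it is tilted and flat as planned if it is not.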